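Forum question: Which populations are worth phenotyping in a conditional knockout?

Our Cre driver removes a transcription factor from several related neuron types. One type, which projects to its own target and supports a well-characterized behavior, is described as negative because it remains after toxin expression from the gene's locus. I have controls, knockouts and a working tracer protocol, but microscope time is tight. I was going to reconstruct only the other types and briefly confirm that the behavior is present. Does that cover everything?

Best answer: Measure the transcript in the spared type before you drop it. Backlabel those neurons from their target in controls, run fluorescent in situ hybridization, and compute this for every cell:

Signal = mean intensity within the cell − background intensity.

Keep the values continuous, and include knockout sections to test the probe. This matters most because survival only tells you that a cell avoided a lethal dose. It could still express enough of the gene to need it. If a sensitive assay detects nothing, your shortcut is defensible. Otherwise, continue as follows.

1. Sort all the types by signal and find the traits that track it, such as soma area or branching. Predict that deletion moves each toward the weakly expressing end. Apply that to the bottom type as well, which can end up beyond anything typical of controls.

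2. Log the location of every reconstruction and compare genotypes within regions. Look for the largest shift where control signal is highest. Use markers and stratification to establish identity before you reject unusual cells as tracer spill.

3. Replace your quick behavioral check with graded measures of strength, timing and consistency. Expect the behavior to persist in poorer form. For light entrainment, for example, you would examine periodogram peak height, onset variability and the share of activity occurring in the light.

4. Count each population in both genotypes, since cell death could also change average morphology or weaken performance.

Don't expect every property to move. Layering and electrical properties may stay much the same. The approach also has a narrow basis, in a single factor, and low toxin output is the presumed reason for survival. Spend your first microscope sessions on a pilot to learn how large the shift is.

Finally, your driver hits all the types. Claiming that an effect arises within the spared neurons would require a deletion targeted through their projection.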